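Neutrophils in a collagen droplet can creep outward even when equal attractant is added inside and outside. Possibly the collagen adsorbs some, leaving a faint gradient. Subtracting this supposedly directionless control then removes part of the real directed migration.

People watching a nature video alone in dim light can grow detached from their surroundings. Used as the neutral condition, the video makes a procedure for inducing detachment seem weaker. Each control delivers a little of what it should lack.

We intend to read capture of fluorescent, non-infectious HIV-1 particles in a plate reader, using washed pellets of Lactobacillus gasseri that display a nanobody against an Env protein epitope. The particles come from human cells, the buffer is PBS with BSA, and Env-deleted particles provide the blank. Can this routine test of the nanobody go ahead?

Our blank, like the droplet and the video, is an exposure with possible effects of its own, and these would be deducted from the result. Sticky Env-deleted particles would make the nanobody look poor.

On L. rhamnosus they can bind more than Env-bearing particles, probably through producer-cell glycoproteins and bacterial lectins. Methyl-α-D-mannopyranoside lowers that background severalfold and spares capture. L. gasseri may differ, so check first.

1. Test both particles, matched by p24, on display and empty-vector cells.
2. Run each with and without 50 mM sugar during binding.
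3. Adopt the sugar if the blank falls and capture holds. If background persists, titrate it or change competitor.
4. Report display minus empty-vector fluorescence with Env-bearing particles.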